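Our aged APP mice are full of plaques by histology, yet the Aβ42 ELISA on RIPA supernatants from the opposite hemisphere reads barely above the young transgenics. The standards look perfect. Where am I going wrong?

Your plaque Aβ is almost certainly in the RIPA pellet. RIPA recovers soluble and membrane-associated peptide but barely dissolves amyloid fibrils, so the supernatant misses most of what accumulates with age. If you kept the pellets, you can extract them now.

I'd use 70% formic acid, at roughly 1 mL per 150 mg of starting tissue. Sonicate on ice in a fume hood, spin at 100,000 g for an hour at 4°C, and collect the clear layer beneath the lipid. Neutralise with about 20 volumes of 1 M Tris base and check the pH before assaying. Without an ultracentrifuge, use 5 M guanidine hydrochloride in 50 mM Tris, pH 8. Homogenise, mix for three to four hours at room temperature, dilute at least tenfold and spin at 16,000 g for 20 minutes. This also gives total Aβ from fresh tissue if the pellets are gone, though formic acid is better for dense cores.

Try one old and one young brain first, at final dilutions from about 1:100 to 1:100,000, since aged extracts can be far above the curve. Keep guanidine below about 0.1 M, match the standards to the sample buffer and use low-binding tubes. Report soluble and insoluble Aβ42 separately per gram of wet tissue. A large age difference in the pellets settles it.

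If those also read low, spike in a known amount of standard, because a perfect curve in buffer says nothing about interference from samples. Poor recovery, or corrected values that rise with dilution, means you need more dilution or better neutralisation. If recovery is good, check that the kit recognises human Aβ and that your model's mutations don't alter its epitopes. Kits requiring an intact N terminus also miss truncated plaque peptides, which an x-42 assay should pick up.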